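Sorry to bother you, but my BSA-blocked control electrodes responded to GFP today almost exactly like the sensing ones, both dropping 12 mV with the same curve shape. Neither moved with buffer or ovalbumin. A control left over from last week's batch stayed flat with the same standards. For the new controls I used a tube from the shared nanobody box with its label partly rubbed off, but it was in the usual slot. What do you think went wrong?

The tube was most likely anti-GFP nanobody. Matching 12 mV curves with no ovalbumin response suggest specific binding, and last week's flat control clears your standards. Less likely, sensing nanobody reached the controls during coating, through a shared tip or merged droplets.

Set the tube aside and warn the box's other users. Coat two electrodes from it and two from a clearly labelled control stock, keeping them apart, then block and test with GFP. If only the suspect pair responds, the tube is wrong or contaminated. If neither does, suspect a coating mix-up. If both do, replace the shared coating solutions.

Your sensing data are probably fine, but repeat the run with verified controls, and keep your own aliquots from now on.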